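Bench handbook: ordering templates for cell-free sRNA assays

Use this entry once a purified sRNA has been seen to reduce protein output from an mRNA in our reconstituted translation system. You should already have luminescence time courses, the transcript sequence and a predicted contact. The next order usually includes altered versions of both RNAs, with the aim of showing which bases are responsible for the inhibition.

1. List every plausible leader or early coding match to the sRNA segment being mutated, including weak and wobble-containing ones, because that segment may bind twice.

2. Order templates restoring pairing at each site alone and at all together. Repairing only the strongest can leave a necessary duplex broken.

3. Translate these and the original with no sRNA, wild-type sRNA and mutant sRNA. Divide each template's no-sRNA output by its output with sRNA, because baselines differ.

4. Read the combined template before rejecting pairing, since it alone may switch specificity.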